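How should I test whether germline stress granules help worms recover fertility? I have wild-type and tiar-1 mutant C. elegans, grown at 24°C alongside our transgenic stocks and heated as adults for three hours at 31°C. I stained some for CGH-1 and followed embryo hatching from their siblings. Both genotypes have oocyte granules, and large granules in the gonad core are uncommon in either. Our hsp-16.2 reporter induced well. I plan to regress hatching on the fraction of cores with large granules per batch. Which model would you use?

Wild-type worms reared at 24°C rarely form large core granules on heating, whereas most reared at 20°C do. Your wild type therefore resembles the tiar-1 mutant, and your predictor is near zero everywhere. No regression can supply the missing contrast. Reporter induction and oocyte granules give no warning because warm-reared animals retain both.

Collect the data again this way.

1. Grow both genotypes with ample food at 20°C from hatching, and record the actual temperature. This is the essential change. Don't count on a short stay at 20°C to reset older animals.
2. Keep CGH-1 staining as your marker, since it avoids transgene silencing.
3. Select mid-L4s roughly two days after plating L1s, then leave them at 20°C for 18–20 hours.
4. Place sealed, seeded plates in a 31°C water bath for three hours. Keep controls of each genotype at 20°C.
5. Fix the imaging group immediately, as granules disperse over about four hours. Return their siblings to 20°C for hatching counts.
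6. Grade cores as having large, small or no granules, using cutoffs from stressed and unstressed pilot worms grown at 20°C. Omit perinuclear P granules, and grade oocytes independently.
7. Look for large granules in around nine in ten heated wild-type cores and hardly any unheated ones before analysing fertility.

Then model hatched and unhatched counts against genotype, heat and their interaction, allowing for variation among mothers and batches. Even a clear interaction would implicate tiar-1 without proving that the granules themselves protect, since the protein may do other things. Warm-reared worms can recover embryo viability about as well as cool-reared ones, so missing granules need not mean lost protection.

The rearing effect is documented only narrowly, for this heat treatment in the gonad. A parallel wild-type group grown at 24°C will show whether it explains your first results.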